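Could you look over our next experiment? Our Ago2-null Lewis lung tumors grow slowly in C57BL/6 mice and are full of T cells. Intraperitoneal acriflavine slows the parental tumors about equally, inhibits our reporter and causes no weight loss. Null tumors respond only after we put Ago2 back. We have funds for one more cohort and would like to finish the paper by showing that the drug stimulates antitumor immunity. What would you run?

Run drug against vehicle, and null against parental tumors, in both normal and Rag2-deficient mice, counting CD45+ cells per milligram around day five. Your controls cannot establish an immune mechanism, and injected acriflavine also reaches leukocytes. Be prepared for it to halve their numbers and keep working without T and B cells, even where deletion triples infiltration and needs those lymphocytes. Claim a shared mechanism only if both interventions raise counts and lose their benefit in deficient hosts. This reversal rests on one model and labs disagree, so let your cohort decide.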